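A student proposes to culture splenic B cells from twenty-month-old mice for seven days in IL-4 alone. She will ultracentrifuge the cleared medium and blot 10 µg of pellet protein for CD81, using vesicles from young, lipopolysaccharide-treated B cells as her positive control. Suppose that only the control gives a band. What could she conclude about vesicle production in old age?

Model answer: The detector is validated on one kind of sample and used to declare absence in another. Material that doesn't display the recognised feature will then be missed, whatever its abundance. For example, early germ cells in hybrid flies go uncounted when the antibody recognises only the parental version of a marker that they don't detectably express.

Here the control differs in stimulus as well as age. The blank could therefore reflect vesicles poor in CD81, and blaming age for lost production would be unjustified.

Even in standard seven-day splenic cultures, IL-4 alone gives vesicles with reliably detectable CD9, but not CD81 or CD63. These become strong with lipopolysaccharide and with both stimuli, respectively, for unknown reasons. Old cells may differ, so she should pilot all three markers on young and old IL-4-only cultures, at 10 µg per non-reducing lane, beside processed cell-free medium. If CD9 clearly exceeds that control at both ages, she should use it to qualify her preparations.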